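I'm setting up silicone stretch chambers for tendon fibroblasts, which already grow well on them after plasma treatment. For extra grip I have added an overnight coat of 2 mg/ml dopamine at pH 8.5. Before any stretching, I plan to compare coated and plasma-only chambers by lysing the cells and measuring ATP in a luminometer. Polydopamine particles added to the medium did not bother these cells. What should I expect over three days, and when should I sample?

Most people would take one reading on day three and expect the stickier chambers to win. Expect instead a lead for roughly 12 hours, followed by a deficit over 24–72 hours. On an already hospitable surface, polydopamine can improve attachment while slowing division. ATP tracks the resulting shortfall in cells just as a dye assay does. Your particle test cannot exclude this, because the effect requires contact with the coating.

Seed sparsely and harvest separate chambers at 6, 24, 48 and 72 hours. Transfer lysates to a white plate, subtract blanks and divide each coated value by its same-time plasma-only control. Check recovery by incubating an ATP standard in cell-free chambers.

Then estimate cell number from DNA and calculate ATP per cell. A lower total with a steady ratio means fewer, equally active cells, and does not by itself show toxicity. Confirm slower division with EdU, and test grip separately.

Not every laboratory sees this pattern, so run a small pilot before committing your chambers.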